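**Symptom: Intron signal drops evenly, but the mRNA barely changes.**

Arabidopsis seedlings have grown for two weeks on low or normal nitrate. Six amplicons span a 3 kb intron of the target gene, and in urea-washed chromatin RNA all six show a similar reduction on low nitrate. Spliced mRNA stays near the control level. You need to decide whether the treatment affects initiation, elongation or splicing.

**Possible cause:** Retained, slowly degraded lariats add 3' signal, making faster splicing resemble reduced initiation.

**Remedy:** Run the amplicons on total RNA too. Read the calibrated control profile first. A 5'-to-3' decline means lariat degradation outruns elongation, so a rising treated/control total ratio indicates slower splicing. With a rising control, it indicates faster splicing.

Jointly fit both ratio profiles using S(x) = F[(L − x)/v + 1/ks + fx/kd], where x is position and L is intron length. Constrain elongation speed v independently, try plausible lariat degradation speeds kd, and estimate retention f (1 in total RNA) and the changes in initiation F and splicing ks.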